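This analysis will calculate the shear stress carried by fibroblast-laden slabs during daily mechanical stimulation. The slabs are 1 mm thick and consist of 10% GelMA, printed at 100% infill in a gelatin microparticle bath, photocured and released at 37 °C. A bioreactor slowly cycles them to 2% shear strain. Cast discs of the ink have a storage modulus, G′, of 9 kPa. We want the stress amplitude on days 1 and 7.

The natural first calculation multiplies strain by the cast modulus, perhaps reduced threefold for dilution and porosity. That would probably still overstate stress severalfold. Bath-printed GelMA can be over an order of magnitude softer than cast GelMA, likely because trapped particles melt and leave pores even at full infill.

We will provisionally divide cast G′ by 15–20, giving 450–600 Pa. For a mainly elastic gel, stress amplitude is approximately G′ × strain, so we expect roughly 10 Pa, compared with 180 Pa uncorrected. This is an order-of-magnitude figure based on narrow evidence, and the slabs may be softer still.

Reported stresses will use measured moduli. We will test 8 mm punches from three independent print batches beside castings of the same ink, using sandpaper-faced plates at 37 °C, 1% strain and 0.1 rad/s, then repeat at the bioreactor frequency. We will record extrusion pressures and take uncertainty from variation between print batches. Day 7 will have its own measurement, because vigorous cell growth can soften constructs within a week.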